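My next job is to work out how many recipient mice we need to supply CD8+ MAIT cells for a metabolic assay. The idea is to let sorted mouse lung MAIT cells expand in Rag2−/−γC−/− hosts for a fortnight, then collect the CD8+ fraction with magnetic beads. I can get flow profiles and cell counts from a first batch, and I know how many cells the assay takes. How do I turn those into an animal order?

The arithmetic is easy: I divide the cells required by the usable CD8+ MAIT cells recovered per host, and round up. The difficulty is getting the right denominator.

CD8 beads will collect conventional CD8+ T cells too. Even from under 1% of the input, conventional cells reach nearly a tenth of the whole graft in a fortnight. I could overestimate the yield and supply a mixture for the assay.

So the hosts should get anti-CD4 plus anti-CD8, early and briefly. Giving anti-CD8 when I want CD8+ cells feels wrong, but the established graft still holds CD8+, CD4+ and double-negative MAIT cells, while conventional cells become undetectable. Final MAIT frequency hardly moves. That doesn't promise an unchanged yield, since a smaller graft could show the same percentages. My order must rest on counts.

This is how I will run the first batch.

1. I will give C57BL/6 donors 10^6 CFU of Salmonella vaccine strain BRD509 intranasally, and harvest lungs after seven days.
2. I will sort live CD45+ CD3+ cells binding MR1–5-OP-RU tetramer and transfer 10^5 intravenously per mouse, sharing one sort between treated and untreated groups.
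3. The treated group will receive 0.1 mg anti-CD4 (GK1.5) and 0.1 mg anti-CD8 (53.762) intraperitoneally on days 2 and 6 only. Mice given antibodies without cells will provide an assay background control.
4. On day 14, I will check that tetramer-negative T cells are absent after treatment, count each MAIT subset in both groups, and measure bead recovery.
5. If CD8 staining is missing, I will rule out masking by residual antibody before recording a loss.

If contaminants persist, the sort or depletion needs improving. If subsets fall, different dosing is worth trying, or I can report the change and budget for it. I will base the order on CD8+ MAIT recovery from clean, treated hosts.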